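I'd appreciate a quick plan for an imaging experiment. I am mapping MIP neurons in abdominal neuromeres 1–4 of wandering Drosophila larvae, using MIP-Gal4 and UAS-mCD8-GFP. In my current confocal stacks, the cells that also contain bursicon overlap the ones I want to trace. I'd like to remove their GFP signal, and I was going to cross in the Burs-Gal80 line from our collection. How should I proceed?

Go ahead with Burs-Gal80. A line chosen by marker name disappoints when it makes too little Gal80 for the Gal4 in the relevant cells, and then a co-expressed gene's promoter is worth trying. That would be a concern with CCAP-Gal80 in these same neurons. Your line, however, suppresses MIP-Gal4 in these segments at the larval stage you are imaging, so the obvious choice is right.

1. Build larvae carrying MIP-Gal4, UAS-mCD8-GFP and Burs-Gal80, and keep siblings without Gal80 for comparison.
2. Dissect both groups at the wandering stage, then fix and stain them together for GFP and bursicon.
3. Image neuromeres 1–4 with identical settings.
4. As you annotate each segment, make the routine check that bursicon-positive cells have lost GFP and your target cells have kept it.
5. Trace the remaining neurons outward from their cell bodies.

Expect the CCAP/MIP cells in neuromeres 8–9 to remain green, because they are mapped as lacking bursicon. Their cell bodies lie outside your region, and they call for no change to the cross.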